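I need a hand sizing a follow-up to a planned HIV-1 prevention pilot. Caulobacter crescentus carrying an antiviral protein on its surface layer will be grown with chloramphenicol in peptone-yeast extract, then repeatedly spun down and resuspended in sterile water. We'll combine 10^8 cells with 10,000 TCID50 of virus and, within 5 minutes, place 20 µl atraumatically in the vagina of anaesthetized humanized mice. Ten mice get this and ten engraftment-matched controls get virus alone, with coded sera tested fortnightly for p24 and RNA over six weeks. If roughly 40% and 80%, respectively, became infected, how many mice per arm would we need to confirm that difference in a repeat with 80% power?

Before calculating, I want to check that the difference would survive the trip from culture to serum result. The antiviral protein has to stay on the cells through washing, and the surface layer depends on calcium, so could water strip it into the discarded supernatant? Caulobacter is a freshwater organism, and deliberate stripping normally takes acid or a chelator. I'd expect most of the layer to remain, while the medium and chloramphenicol wash away. Substantial loss would also tend to erase protection, and any loss is already reflected in your 40%.

Next, the virus meets the suspension. Could water itself inactivate it? To take infection from 80% to 40%, a simple single-hit model requires roughly a threefold loss of infectivity. That seems unlikely from under five minutes in water mixed with the salts and protein of the virus stock, though I'd make up the control to the same volume with water. Virus captured by the bacteria still enters the mouse, since nothing is spun out after mixing. Some capture could be independent of the displayed protein, so this comparison tests the whole preparation. Finally, the inoculum is very unlikely to register in serum weeks later, whereas established infection should usually appear within six weeks.

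That leaves the ordinary calculation. For 40% versus 80%, with two-sided alpha of 0.05 and 80% power, the normal approximation gives 23 per arm. A continuity correction, which better approximates Fisher's exact test, raises that to about 28.

I'd plan on 28 evaluable mice per arm, enrolling about 32 to allow for roughly 10% losses. That assumes the true difference is 40 points, which four of ten versus eight of ten estimates only loosely. If you also want to detect 50% versus 80%, you would need about 45 evaluable mice per arm.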